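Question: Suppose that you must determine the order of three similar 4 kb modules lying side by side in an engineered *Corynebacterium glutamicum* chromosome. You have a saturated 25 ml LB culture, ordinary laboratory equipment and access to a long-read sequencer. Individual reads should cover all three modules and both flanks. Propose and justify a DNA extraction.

Model answer: The information lies in the continuity of single molecules, which are enclosed in a cell that is hard to break. In such cases, stress sufficient to rupture the cell tends to sever the molecules, and nothing downstream can restore their connections. Chemical loosening preserves them, provided that it actually opens the cell.

The reads here must exceed 12 kb. Physical disruption can produce 2–8 kb fragments, leaving the order ambiguous, while detergent treatment alone can fail to release DNA.

A suitable addition is Zymolyase, a fact that must be known and cannot be deduced from its name. Its principal substrate, yeast β-1,3-glucan, is absent, but commercial preparations also contain protease, which may help breach the envelope. Neither that mechanism nor success beyond one isolate is established.

Resuspend the pelleted cells in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80, with 30 units of Zymolyase 100T. Incubate for 30 minutes at 50°C, intended to favour the protease, and 3 hours at 37°C. Extract with phenol:chloroform:isoamyl alcohol by inversion, precipitate with isopropanol and verify a size near 20 kb on a gel.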